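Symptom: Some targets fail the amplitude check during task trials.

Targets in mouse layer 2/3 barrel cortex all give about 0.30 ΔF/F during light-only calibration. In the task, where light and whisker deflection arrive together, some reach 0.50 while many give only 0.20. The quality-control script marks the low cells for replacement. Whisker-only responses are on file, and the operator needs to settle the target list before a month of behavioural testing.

Remedy: Set expectations by whisker tuning before replacing anything. Well-driven, contralateral-preferring cells should reach their light-only plus whisker-only response, with no allowance for inhibition. For untuned and ipsilateral-preferring cells, subtract about 0.1 ΔF/F from that sum, because touch-evoked net suppression falls on them. A healthy, whisker-silent target can therefore read 0.20. Lowering every threshold would hide real failures among the driven cells, so judge targeting on light-only trials. The 0.1 allowance is provisional. Check it for each class by subtracting the combined response from the sum, using interleaved trials.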